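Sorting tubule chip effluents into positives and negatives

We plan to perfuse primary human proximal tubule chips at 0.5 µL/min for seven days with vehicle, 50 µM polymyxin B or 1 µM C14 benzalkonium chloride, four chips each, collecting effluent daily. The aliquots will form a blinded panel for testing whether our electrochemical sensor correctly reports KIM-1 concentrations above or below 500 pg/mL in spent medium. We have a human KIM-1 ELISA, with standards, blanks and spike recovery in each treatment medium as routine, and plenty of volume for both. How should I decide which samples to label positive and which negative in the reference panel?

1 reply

It depends on what the sensor is claiming, and yours claims to tell whether KIM-1 is above 500 pg/mL. Treatment group would be a poor stand-in for that. Polymyxin B may raise shedding only on certain days, badly injured chips may stop releasing KIM-1 as cells are lost, and primary tubule cells can shed plenty in vehicle alone. Whether 1 µM benzalkonium injures them is also uncertain. None of this troubles a label based on the concentration measured in each sample.

Could the ELISA itself read high or low for some other reason? Polymyxin is a cationic amphiphile and benzalkonium is a surfactant, so interference is a fair thought, but your blanks and spike recovery in each treatment medium already test it. Either compound might also affect an electrode. That would be a sensor error, which an independent reference lets you see, including as false positives in treated samples with little KIM-1.

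Adsorption to the chip or tubing, and dilution by flow, could make effluent levels differ from what the cells released. That matters for toxicology, but both of your methods will see the same collected fluid. At about 720 µL per chip per day, splitting it is easy. You will have 84 samples from twelve chips, though there is no guarantee they will divide evenly around the cutoff, and those very close to it may disagree through ordinary assay imprecision.

So run your ELISA on a matched aliquot of every effluent, label it positive if the mean is at least 500 pg/mL and negative if it is lower, regardless of treatment or day, and keep those values from whoever operates the sensor. A vehicle sample at 700 is positive, and a polymyxin sample at 300 is negative. Retain the numerical results so that near-threshold disagreements can be seen for what they are. Provided your routine checks pass, I am very confident this is the right reference, and you need no additional injury marker or confirmatory assay.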